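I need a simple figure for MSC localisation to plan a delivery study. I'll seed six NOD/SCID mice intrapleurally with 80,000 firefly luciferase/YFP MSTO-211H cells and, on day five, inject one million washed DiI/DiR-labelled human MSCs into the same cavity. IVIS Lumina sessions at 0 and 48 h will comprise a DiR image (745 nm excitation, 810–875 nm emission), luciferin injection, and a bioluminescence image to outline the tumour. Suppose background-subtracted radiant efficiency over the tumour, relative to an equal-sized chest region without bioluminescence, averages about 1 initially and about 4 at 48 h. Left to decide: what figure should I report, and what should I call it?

Let's first ask whether the tumour could light up the DiR channel by itself, since its growth would then mimic MSC accumulation. YFP absorbs near 514 nm and emits near 527 nm, so 745 nm light essentially doesn't excite it. Firefly luciferase needs luciferin, which we inject after the DiR image, and the previous dose will have cleared long before 48 h. Its emission at 810–875 nm is also tiny. To explain our result, reporter light would have to be about three times the reference DiR signal, and neither source plausibly comes close.

Next we ask what the dye represents. DiR can persist in debris or pass to macrophages and neighbouring cells. Over only 48 h, with washed cells, it is a reasonable guide to where the MSCs went, although it doesn't establish their viability. Tissue depth also affects brightness, but our starting ratio of 1 argues against a built-in fourfold advantage for the tumour region, provided we keep positioning consistent.

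We can therefore report an approximately fourfold tumour-to-reference DiR fluorescence ratio at 48 h, up from about 1 immediately after injection, and call it preferential localisation of labelled MSCs to tumour sites after intrapleural delivery. We should calculate the ratio for each mouse and give the mean and spread. It is a suitable planning figure for relative enrichment, though it doesn't give the percentage of the dose delivered or distinguish active migration from selective adhesion and retention.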